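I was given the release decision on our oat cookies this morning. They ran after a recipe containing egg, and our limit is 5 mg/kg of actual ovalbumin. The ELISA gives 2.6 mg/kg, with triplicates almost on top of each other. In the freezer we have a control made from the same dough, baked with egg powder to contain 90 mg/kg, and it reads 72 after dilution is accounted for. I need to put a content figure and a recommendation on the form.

The control gives 80% recovery, which would make the lot about 3.3 mg/kg. But it holds eighteen times the limit, and recovery of baked egg can sink to around 35–40% at a few mg/kg, even with identical dough and baking. Tight triplicates would all share that bias.

What recovery would fail the lot? Reading divided by limit is 2.6/5, so anything below 52%. That is plausible, and the content could be about 7 mg/kg. I'll recommend a hold. The evidence for that low recovery is narrow, so I need our own figures.

I'll mix diluted egg premix into raw dough to give a blank and about 2.5, 5, 10 and 25 mg/kg after baking. Each true value is ovalbumin added divided by baked mass. I'll extract each several times alongside the lot and, unless recovery proves flat, interpolate between the two references whose readings enclose the lot's, never going below the lowest.

I also need an independently prepared 5 mg/kg batch. I sign only if the lot reads below it by more than our measurement uncertainty.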